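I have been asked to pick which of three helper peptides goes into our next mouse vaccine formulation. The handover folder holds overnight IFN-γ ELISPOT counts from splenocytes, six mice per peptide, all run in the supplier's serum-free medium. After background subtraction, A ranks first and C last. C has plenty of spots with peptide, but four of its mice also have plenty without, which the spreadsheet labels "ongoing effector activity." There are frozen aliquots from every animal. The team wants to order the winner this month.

I should retest each mouse's cells in the supplier's medium and in plain RPMI before ranking anything. C's last place depends on what was subtracted, and those spots may have been provoked in the plate. A serum-free product can still contain proteins, and C might have primed cells that react to one. A and B primed different cells, so their quiet wells cannot reassure me. If the same cells respond to both C and the medium, subtraction is taking away real responders.

I'll make base RPMI with 2 mM glutamine, 0.1 mM nonessential amino acids, and the usual sodium pyruvate and penicillin-streptomycin, leaving out serum, albumin and serum substitutes. That is enough for splenocytes if I stop within 24 hours.

Then I'll thaw all three groups and divide every sample, keeping each half in its own medium for resuspension, peptide dilution and topping up. Each half gets no-peptide, irrelevant-peptide and matching-peptide wells, with 400,000 cells per well and peptide at 20 µg/mL. It is tempting to run only RPMI and compare it with the old counts, but then I couldn't separate the medium from the freezing.

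For every mouse, I need the background and the matching-minus-no-peptide difference in each medium. If C's background reappears only in the supplier's medium and its recall holds up in RPMI, I'll call the background medium-dependent and rank all three on RPMI data. If recall vanishes too, I need to look at viability and a positive control. If both media give high background, activity in the animal becomes more believable without being established.

This effect rests on sparse observations, with no known ingredient and no correction factor, so I can't assume C will move up. For now I'll keep the counts, remove the "effector activity" label and ask the team to hold the order.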